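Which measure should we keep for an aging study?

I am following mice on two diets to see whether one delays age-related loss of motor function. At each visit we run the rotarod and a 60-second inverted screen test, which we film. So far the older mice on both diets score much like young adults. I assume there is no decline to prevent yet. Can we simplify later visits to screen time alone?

Watch your footage before assuming that nothing has declined. A screen has holds everywhere and never obliges a mouse to move. An old animal wedged in place by its hind feet and tail can earn the same score as a young one roaming freely. Good rotarod times do not exclude impairment either.

For each clip, measure time spent moving and mark hind paw hooking and tail wrapping. If these differ with age, or most mice hit the limit, add a harder task.

Use a horizontal metal rod of 3 mm diameter, spanning about 90 cm between posts, with padding roughly 60 cm below. Let the mouse take hold, then time it for up to 60 seconds on each of three attempts. Log whether it gets its back feet up and travels. An escape to a post is a success. Analyze attempts individually, using Welch's test or, when successes are frequent, censoring them.

The compensation has been described only qualitatively, in one neurological mutant, so check that practiced young mice succeed and compare with foot slips on a beam. Interpret failure as a motor deficit that may involve strength, coordination or trunk control.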